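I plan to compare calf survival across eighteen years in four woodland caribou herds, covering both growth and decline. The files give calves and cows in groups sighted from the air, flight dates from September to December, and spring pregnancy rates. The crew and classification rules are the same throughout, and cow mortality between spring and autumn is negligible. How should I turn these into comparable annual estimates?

Best answer. Observer differences are the usual suspect, but you have one crew following one set of rules.

What you lack is a fixed set of animals. If some kinds are found more readily on some occasions, their changing share will look like biological change. Fly researchers face this with slow-growing wing cells, which inexplicably cover more tissue in females, so a female-heavy sample mimics a rescue.

Your equivalent is a mother-heavy sample. Autumn ratios can rise with date although calves keep dying, possibly because cows with calves enter conspicuous groups last. Years with late flights may therefore be flattered, when you might expect them to be penalised. The evidence is observational, so estimate your own effect.

Fit ratio = intercept + b × day of year + c × year, with a random herd intercept, separately for growth and decline. Make sure date and year aren't inseparable. Pick a mid-range reference day and subtract b × (survey day − reference day) from each ratio. Divide adjusted calves per cow by the spring proportion pregnant to estimate survival. Then rerun with both confidence limits of b, even if it is nonsignificant, include sampling error, and call years different only where the gap remains.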